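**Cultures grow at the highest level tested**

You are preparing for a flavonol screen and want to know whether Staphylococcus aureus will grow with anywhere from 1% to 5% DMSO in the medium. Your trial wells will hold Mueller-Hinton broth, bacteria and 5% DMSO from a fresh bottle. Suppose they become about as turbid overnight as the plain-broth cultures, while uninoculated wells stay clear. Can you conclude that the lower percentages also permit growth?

**Interpretation:** Yes. This is the ordinary result for a strain that tolerates the solvent.

The same inference fails when the substance being tested is kaempferol, quercetin or galangin. These suppress S. aureus in broth over a narrow interval, and cultures turn turbid again at two to four times the minimum inhibitory concentration. That pattern is not uniform between laboratories, so those compounds are checked in twofold steps on the strain in use.

Your trial wells contain solvent with no flavonol in it. Nothing that a flavonol might do, either to the cells or to the optical reading, can be happening here. DMSO mixes completely with broth, adds no color or particles, and restrains growth more as its concentration increases. Good growth at 5% therefore covers the smaller percentages, and the clear uninoculated wells show that the medium is not the source of the cloudiness.

**Action:** Record that the strain grows in up to 5% DMSO, and accept that solvent level for the screen.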